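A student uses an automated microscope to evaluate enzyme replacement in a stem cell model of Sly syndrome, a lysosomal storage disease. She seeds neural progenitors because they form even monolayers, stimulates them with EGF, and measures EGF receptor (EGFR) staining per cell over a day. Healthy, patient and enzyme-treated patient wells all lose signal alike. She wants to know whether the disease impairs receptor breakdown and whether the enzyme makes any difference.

**1. Most people would first image more wells to look for a small difference. Why would that fall short?**

More wells only sharpen the estimate for EGFR in progenitors. A receptor must be taken up, sorted and delivered before it is digested, and receptors differ in those steps. Diseased neurons can degrade EGFR normally yet retain the lipid-raft receptor CAR, the coxsackievirus and adenovirus receptor. Their progenitors can handle both normally. She therefore needs to add a receptor and differentiate the cells, since either change alone could miss the defect.

**2. How should she set up the next plate?**

She should plate healthy, patient and enzyme-treated patient neurons, keeping progenitors for comparison. Separate wells receive EGF or, for CAR, recombinant canine adenovirus type 2 fiber knob, at 200 ng/mL for 15 minutes at 4°C. She then starts uptake with ligand-free medium at 37°C. She fixes EGFR wells at 0, 0.5, 4 and 24 hours and CAR wells at 0, 0.5 and 2 hours, tuning dose and timing until healthy neurons clearly lose signal.

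Next she permeabilizes and stains for each receptor, adding LAMP1 to check lysosomal delivery. Using background-subtracted, integrated intensity per cell, she calculates percent remaining as 100 × intensity at time t ÷ baseline intensity. She compares the groups separately for each receptor.

**3. What could she conclude if CAR alone persisted, and only in untreated patient neurons?**

She could report a cargo-selective endolysosomal defect that appears with differentiation and responds to enzyme. Surface labeling and a lysosomal inhibitor control would help separate failed uptake from failed digestion. She could not claim that raft entry causes the defect, because that explanation is unproven. Support for the pattern is narrow, so she should check other patient lines, ideally with isogenic controls.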